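Calcium imaging is meant to show how strongly a cell answers a signal. Usually you wash the cells into saline first. But in immortalized astrocytes, losing serum boosts the response of one genotype, APOE3, within minutes, until its peaks match those of APOE4. You would call them alike. An ordinary preparatory step has acted as a stimulus.

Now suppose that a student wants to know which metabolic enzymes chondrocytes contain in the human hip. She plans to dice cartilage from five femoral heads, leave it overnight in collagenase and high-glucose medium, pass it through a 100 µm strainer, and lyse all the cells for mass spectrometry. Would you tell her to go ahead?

She too is changing the surroundings of living cells before asking what is normal for them, and cells adapt to where they find themselves. Her version of the saline wash lasts all night. Which enzymes move is something you have to know: several that make cholesterol rise about fivefold or more. She would overrate that pathway in the hip.

Could she hurry, and block translation? Signalling and protein breakdown would carry on. But unlike the imager, she doesn't need her cells alive. She should fix the fresh cartilage lightly, in 0.1% paraformaldehyde for 2 hours at 4°C, wash it, and only then add pronase, followed by overnight collagenase. She will still recover the cells, and can expect to quantify around 7,000 proteins.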